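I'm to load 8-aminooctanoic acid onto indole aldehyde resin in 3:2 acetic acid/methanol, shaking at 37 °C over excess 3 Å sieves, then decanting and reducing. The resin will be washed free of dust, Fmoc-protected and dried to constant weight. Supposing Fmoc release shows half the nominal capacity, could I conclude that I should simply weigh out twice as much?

This condensation relies on an additive to remove water, so I should ask whether the additive could cause the shortfall. A chemically reactive drying agent can divert the very partners it is meant to help. That may be why trimethyl orthoformate gives only about a third of the loading that sieves give in this solvent, and with orthoformate I would change the method before spending more resin.

But such diversion needs a reactive scavenger, and my tube contains none. Sieves hold water in pores too small for either partner, and they leave before reduction. I can accept the reading and divide my synthesis scale by it to get the resin mass.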